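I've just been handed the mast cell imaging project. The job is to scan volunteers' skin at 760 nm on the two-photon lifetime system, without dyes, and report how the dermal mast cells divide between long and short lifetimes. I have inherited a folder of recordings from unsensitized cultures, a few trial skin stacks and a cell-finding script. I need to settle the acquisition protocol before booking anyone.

Which cells am I most likely to miss? The culture folder would point me to the short-lifetime ones, but living dermis reverses that order. There, long-lifetime cells give only about 40% as much light as short-lifetime cells. Losing them would bias the very fraction I'm meant to report, and extra volunteers wouldn't fix it.

So I'll go through the trial stacks by eye, looking in collagen gaps near capillaries for faint, round, granular cells. Then I'll compare binned counts for both groups at the same depth. I want my own ratio, since the expected one rests on a single instrument.

My exposure will be the trial time multiplied by the photons my fit requires, divided by the photons the dim cells gave. Power stays fixed at a safe level. I should book slots that allow nearly triple the exposure bright cells need.

The script's threshold must admit those faint cells too. I'll rescan a few fields for longer and lower it further. If my long-lifetime fraction goes up, the protocol isn't ready.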